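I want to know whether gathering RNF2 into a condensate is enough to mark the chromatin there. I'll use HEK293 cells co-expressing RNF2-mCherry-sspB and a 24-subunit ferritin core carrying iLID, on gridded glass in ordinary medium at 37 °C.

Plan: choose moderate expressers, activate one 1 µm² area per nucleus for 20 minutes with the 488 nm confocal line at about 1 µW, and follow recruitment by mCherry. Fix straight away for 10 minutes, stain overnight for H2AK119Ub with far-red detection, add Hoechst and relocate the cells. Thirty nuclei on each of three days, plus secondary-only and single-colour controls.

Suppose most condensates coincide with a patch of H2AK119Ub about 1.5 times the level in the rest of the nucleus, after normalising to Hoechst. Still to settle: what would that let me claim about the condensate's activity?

DNA damage can promote H2A ubiquitination, so the illumination deserves consideration. One microwatt over 1 µm² is roughly 100 W/cm², or at most 1.2 mJ over 20 minutes. That is an appreciable cumulative dose, but it arrives slowly, DNA barely absorbs at 488 nm, and Hoechst is added only after fixation. Deliberate damage generally uses shorter wavelengths, sensitisers or much higher power. Light alone is therefore unlikely to raise an already abundant mark by half in most nuclei. Identically illuminated mCherry-sspB cells would confirm this.

Denser chromatin could also brighten the patch, but Hoechst normalisation largely accounts for that, and poor antibody penetration would tend to understate enrichment.

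The result would support the claim that light-induced gathering of RNF2 is sufficient to raise local H2AK119Ub about 1.5-fold per unit DNA within 20 minutes. Because the sites were chosen by the experimenter, condensates settling on previously marked domains is a poor explanation. This is sufficiency within a cell supplying PCGF partners and ubiquitination machinery. It would not show that condensation makes each enzyme more active, or that transcription is silenced. Attributing catalysis specifically to the fusion would take a comparison with inactive RNF2.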